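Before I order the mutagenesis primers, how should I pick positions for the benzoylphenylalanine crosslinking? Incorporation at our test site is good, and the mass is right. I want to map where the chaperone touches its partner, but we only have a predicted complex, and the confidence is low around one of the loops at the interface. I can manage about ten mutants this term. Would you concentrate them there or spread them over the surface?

I'd spread them over the predicted interface, with a modest bias toward the loop. Put five around the confidently modeled contact area, three in or beside the loop, one on a plausible alternative binding surface and one on the far face as a negative control. Low confidence may mean the loop is flexible or misplaced, so it's a poor place to bet all ten. If the predicted aligned error between the chains is also high, spread them more widely.

Choose exposed residues at the rim, with side chains pointing toward the partner and beta carbons within roughly 10 Å of it. Bpa is bulky and can disrupt binding in the tightly packed center. Favor aromatic or other large residues, and avoid glycine, proline and conserved functional positions. A nearby methionine on the partner is a good tiebreaker because Bpa reacts with it preferentially.

Check full-length expression and binding for each mutant, since incorporation varies by site. Then irradiate at 365 nm on ice for 5, 15 and 30 minutes, with no-UV, no-partner and wild-type controls, and blot for the partner.

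A crosslink shows proximity, but a blank doesn't exclude contact, and locating the partner's side of the link takes mass spectrometry. I'd order seven now, including two loop sites and the negative control, and let the results place the last three.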